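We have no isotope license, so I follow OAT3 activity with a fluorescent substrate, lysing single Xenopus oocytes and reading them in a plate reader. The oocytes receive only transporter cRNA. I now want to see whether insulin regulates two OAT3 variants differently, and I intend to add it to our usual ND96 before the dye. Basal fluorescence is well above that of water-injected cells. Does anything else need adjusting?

**Best answer:** Change the bath. Whatever the detector, you depend on the oocyte's native insulin receptor, and even ND96's 2 mM K⁺ can conceal a severalfold effect or flip your variants' order. Swap the KCl for equimolar NaCl during both insulin exposure and dye uptake. Run ND96 alongside, with untreated and water-injected groups in each solution.

Potassium removal may move the two baselines unequally, so give stimulated minus basal fluorescence as well as their ratio, after background subtraction. Responses can depend on substrate, and this artificial bath cannot establish their size in vivo.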